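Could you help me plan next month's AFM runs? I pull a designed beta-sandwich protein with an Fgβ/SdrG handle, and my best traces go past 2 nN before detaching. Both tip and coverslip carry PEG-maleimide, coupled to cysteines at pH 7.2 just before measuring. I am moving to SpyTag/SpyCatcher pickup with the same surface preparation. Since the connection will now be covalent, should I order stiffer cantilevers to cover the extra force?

Traces like your best ones probably come from anchors that have been pulled before. A reversible handle lets go, so the tip anchor survives to be stretched again. Stretching promotes hydrolysis of its succinimide ring, and the opened form is stronger. A SpyCatcher tether goes to failure on its first pull, with its rings mostly still closed.

Keep your cantilevers, then, and expect a lower maximum. The evidence is limited and the mechanism inferred, so measure the drop in a pilot.

Prepare one tip and coverslip as usual. Incubate a second pair in mildly alkaline buffer after conjugation, and check that the protein tolerates it. Treat both sides, because either can limit the tether.

Keep only single tethers with the correct unfolding fingerprint. Compare median and upper-percentile detachment forces at matched loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture.

An increase after treatment implicates the closed rings. No increase suggests incomplete hydrolysis or another weak link. If reaching the highest force is your priority, stay with Fgβ/SdrG.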